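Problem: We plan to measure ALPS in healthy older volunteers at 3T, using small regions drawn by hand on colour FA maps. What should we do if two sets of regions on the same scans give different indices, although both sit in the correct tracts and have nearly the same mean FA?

Matching FA does not make placements equivalent. Ordinary placement gives ALPS roughly 0.1 above placement that avoids voxels whose middle-to-smallest eigenvalue ratio (λ2/λ3) exceeds 1.8, possibly owing to unseen left–right fibres. Black out those voxels on a copy of the colour map and count how many each set contains. Unless there are almost none, place regions on both the original and the copy, avoiding black, and report both indices. Treat the masked index as a sensitivity analysis, promoting it only if a multi-fibre model finds left–right fibres concentrated in the excluded voxels.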